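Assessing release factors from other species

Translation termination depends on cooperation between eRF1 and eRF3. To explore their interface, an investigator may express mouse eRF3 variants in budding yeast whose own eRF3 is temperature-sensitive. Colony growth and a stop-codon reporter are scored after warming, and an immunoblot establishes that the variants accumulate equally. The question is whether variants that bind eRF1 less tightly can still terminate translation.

Warming a conditional strain does not necessarily create a null. Inactive yeast eRF3 may remain attached to eRF1, excluding weak binders while yielding to wild type. Growth then falls and read-through rises, even for a well-expressed variant that could function alone at that temperature.

The remedy is to assay without the resident protein. Put the chromosomal gene under doxycycline repression, or use plasmid shuffling in a deletion strain, and confirm loss with a yeast-specific antibody. Examine the same constructs in the old and new hosts at the restrictive temperature. Repeat the reporter measurement as well:

Percent read-through = 100 × (firefly/Renilla for the stop codon)/(firefly/Renilla for a sense codon).

Selective recovery of weak binders indicates competition, which re-expression of the temperature-sensitive protein should restore. Impairment that remains is the variant's own.

Strong complementation deserves the same scrutiny. When a protein forms dimers or higher assemblies with itself, the resident can support a variant unable to sustain life alone.

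The evidence for competition is limited and qualitative, and laboratories disagree on the direction of bias. Establish its presence and size for each mutant by comparing hosts.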